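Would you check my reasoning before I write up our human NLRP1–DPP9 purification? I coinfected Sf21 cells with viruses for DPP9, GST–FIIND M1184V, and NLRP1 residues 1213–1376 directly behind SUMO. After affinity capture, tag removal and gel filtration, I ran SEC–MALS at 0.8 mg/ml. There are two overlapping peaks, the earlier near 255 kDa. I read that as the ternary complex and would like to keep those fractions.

Your reading is reasonable, so go ahead. These preparations mislead when FIIND is the only source of UPA, because the cleaved domain stays closed and forms only a fleeting binary complex with DPP9. Your third construct already delivers free UPA with its native N-terminus, so that concern does not apply.

Finish the analysis in the normal way. Fit the two peaks individually and compare them with the component masses. A 200 kDa DPP9 dimer carrying one 35 kDa FIIND and one 18 kDa UPA totals 253 kDa, which matches your earlier peak. Loading both protomers would give about 306 kDa, while unoccupied dimer would be near 200 kDa. Run a gel across the fractions and pool from the leading peak.

In the write-up, call the mass consistent with one FIIND and one UPA per dimer at this concentration, since the peaks are only partly resolved. Other groups have had varying outcomes, so confirm that the mass holds on reinjection and that the heavy species is missing when you omit the third virus.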